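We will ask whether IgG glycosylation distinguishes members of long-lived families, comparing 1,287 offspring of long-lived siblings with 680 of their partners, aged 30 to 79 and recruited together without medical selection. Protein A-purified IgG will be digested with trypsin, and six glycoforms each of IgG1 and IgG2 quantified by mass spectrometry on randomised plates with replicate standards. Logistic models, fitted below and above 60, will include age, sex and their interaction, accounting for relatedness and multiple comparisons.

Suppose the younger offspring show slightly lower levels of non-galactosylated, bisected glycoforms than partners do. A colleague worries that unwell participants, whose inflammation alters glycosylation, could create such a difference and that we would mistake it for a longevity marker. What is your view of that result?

My first thought is that the mechanism is real, since inflammation raises non-galactosylated IgG. But it would have to affect partners more than offspring, and these people were recruited together, without medical selection, and largely share households. Marked inflammatory disease probably affects only a few percent of those under 60. If partners had an excess of two percentage points, and illness raised these glycoforms by roughly 30 percent, their mean would shift only about 0.6 percent. Explaining even a 5 percent difference would take an excess of around 17 points, which seems unlikely. Widespread, milder inflammation could contribute, but having less of it may be part of the familial advantage being sought.

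I also wonder what the handling does. Protein A largely excludes IgG3, helpfully, since its tryptic glycopeptide can match that of IgG2, and binding depends little on the Fc glycan. Acid elution and ionisation can strip sialic acids, but that leaves galactosylated forms and does not create non-galactosylated bisected ones. Trypsin leaves the sugars intact, while differences in digestion, losses to plastic and ionisation efficiency are spread across both groups by plate randomisation. None of these steps should favour offspring.

I would therefore accept the result as a modest association with membership of a long-lived family, and think it unlikely that unwell participants created it. Repeating the model with CRP adjustment, or excluding overt inflammatory disease, is a reasonable supporting analysis, and I expect the difference to persist. I would call it a candidate marker of familial longevity below 60, without claiming that it causes longer life or predicts an individual's lifespan.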